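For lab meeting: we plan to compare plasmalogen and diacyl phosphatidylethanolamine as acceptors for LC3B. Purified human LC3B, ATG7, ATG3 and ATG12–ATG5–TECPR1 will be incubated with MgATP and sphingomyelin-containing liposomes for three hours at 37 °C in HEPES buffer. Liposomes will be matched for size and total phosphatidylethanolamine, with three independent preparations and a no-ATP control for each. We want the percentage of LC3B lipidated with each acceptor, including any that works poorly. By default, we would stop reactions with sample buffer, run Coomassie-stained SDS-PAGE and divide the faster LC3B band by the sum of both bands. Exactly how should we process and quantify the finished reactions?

The default ratio is valid only if the faster band consists of lipidated LC3B. Matching the liposomes and repeating the preparations make the comparison fair, but do not establish that identity.

Plasmalogen's vinyl ether is acid-labile, so acid precipitation should be avoided. Neutral HEPES poses little threat, however, and acidic staining occurs after the bands have separated. Differences in dye binding should also be modest, since both products contain the same protein.

The reaction pathway raises a more serious problem. ATG7 first adenylates LC3B, which then passes through thioesters with ATG7 and ATG3. Reducing sample buffer releases the thioesters, but the adenylate may persist. From recollection, adenylated ATG8 proteins can run faster than the unmodified form, close to the lipidated band, although this needs confirming in the chosen gel system. The no-ATP control would miss this because it lacks both products. Intermediates may also accumulate most when the acceptor is poor, so an inactive lipid could appear to work, and subtracting a constant background would be unreliable. Lipidated protein should therefore be separated by membrane attachment before it is counted.

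Stop each reaction on ice with EDTA in excess of magnesium and reserve a measured input aliquot. Float the remainder through a neutral density gradient containing high salt, which leaves soluble intermediates behind and reduces peripheral binding. Run the input and floated fractions on reducing SDS-PAGE beside LC3B standards spanning the linear staining range. Divide the amount in the floated faster band by total input LC3B, correcting for aliquot volumes and for liposome recovery measured with a trace fluorescent lipid lacking a free amine.

Carry one additional control through the procedure, containing ATP, all proteins and sphingomyelin liposomes without phosphatidylethanolamine. It reveals any faster material that floats without conjugation and sets the detection limit.

The direct two-band ratio risks overstating precisely the weak activity of interest, so report the recovery-corrected flotation percentage for each preparation, giving signals indistinguishable from that control as below detection.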